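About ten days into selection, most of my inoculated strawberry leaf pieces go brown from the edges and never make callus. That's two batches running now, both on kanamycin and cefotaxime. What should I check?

My first suspect is the kanamycin. Strawberry leaf is very sensitive to it, and selecting straight after co-cultivation can kill the tissue before transformed cells start dividing. Try 7 to 10 days on cefotaxime alone, then 25 mg/L kanamycin, rising towards 50 only if you get escapes. Untransformed tissue should die on selection, so even a good batch will have many brown pieces, with a few producing callus.

To separate the causes, run these with about 20 pieces each and read them at two to three weeks:

- Put uninoculated pieces on antibiotic-free medium. If they brown, the leaves or medium are at fault. Use young, just-expanded leaves from in vitro plants, cut them under liquid, and keep them dark for the first two weeks, with weekly transfers. If they still won't callus, try 1 to 2 mg/L TDZ with 0.2 mg/L IBA.
- Put uninoculated pieces on cefotaxime alone. If only the antibiotic-free ones grow, drop to 250 mg/L or switch to timentin at 200 to 300 mg/L.
- Put inoculated pieces on cefotaxime alone. If these brown while the uninoculated ones grow, suspect a reaction to Agrobacterium, or overgrowth if the edges are slimy. Lower the OD600 to 0.1 to 0.3, blot well, and limit co-cultivation to two days.
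- Put inoculated pieces on your usual selection and on the delayed, gentler version. If they callus without kanamycin but die on your usual plates, the problem is selection or poor gene transfer.

If you have a reporter, check a few pieces about five days after inoculation. Little or no signal points to delivery, so confirm that your culture carries the plasmid with plant-expressed nptII, add 100 µM acetosyringone, and consider another strain.

Should gentler selection still fail, test uninoculated pieces on 0, 10, 25 and 50 mg/L kanamycin and use the lowest dose that stops shoots. Failing that, move to a hygromycin vector or a more cooperative cultivar.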